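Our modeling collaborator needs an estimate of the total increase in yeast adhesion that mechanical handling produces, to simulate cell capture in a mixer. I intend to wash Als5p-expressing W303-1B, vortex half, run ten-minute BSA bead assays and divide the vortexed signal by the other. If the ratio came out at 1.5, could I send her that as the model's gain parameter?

Get your denominator from cells that have never been centrifuged. Pelleting and gently resuspending this yeast already lifts initial adhesion about 1.7-fold. Your ratio would validly describe what vortexing adds to washed cells, but it would understate the total gain she needs.

Grow the cultures in induction medium buffered with 50 mM MOPS at pH 5.5, and assay gently pipetted aliquots directly in that medium. Alongside them, assay aliquots that you have spun, resuspended in the same medium and vortexed. Send her the handled signal divided by the untouched signal.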